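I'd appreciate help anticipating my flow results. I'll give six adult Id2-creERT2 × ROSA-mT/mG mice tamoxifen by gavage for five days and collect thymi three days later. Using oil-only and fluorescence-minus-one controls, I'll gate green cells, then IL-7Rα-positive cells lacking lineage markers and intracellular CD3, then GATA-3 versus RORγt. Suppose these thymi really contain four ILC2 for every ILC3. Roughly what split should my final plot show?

The green gate would distort the ratio if it captured one subset more efficiently than the other. However, both ILC2 and ILC3 express Id2 strongly and carry the same reporter, so incomplete recombination should mostly cost you events. ILC3 would need to label four times as efficiently to make the split even, which is unlikely.

I also considered double-positive thymocytes, which are abundant and express RORγt, so even slight leakage could inflate the ILC3 gate. They are low in Id2 and IL-7Rα, though, and your lineage and intracellular CD3 exclusions remove them further. Tamoxifen may shrink the thymus, but your four-to-one premise already describes these treated organs, and losing thymocytes doesn't itself change that ratio.

Expect roughly 80% GATA-3-high, RORγt-negative cells to 20% RORγt-positive cells among those assigned to either subset. Any double-negative cells will lower both quadrant percentages while leaving the ratio near 4:1. ILC3 express some GATA-3, so draw the ILC2 gate around the bright population, and acquire as much of each thymus as practical because ILC3 events will be scarce.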